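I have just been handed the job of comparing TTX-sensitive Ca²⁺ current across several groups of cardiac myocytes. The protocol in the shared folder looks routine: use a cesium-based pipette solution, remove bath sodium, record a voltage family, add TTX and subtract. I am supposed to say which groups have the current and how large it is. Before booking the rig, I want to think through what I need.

What can actually cross the open channel? Ca²⁺ can enter, but the abundant Cs⁺ inside is slightly permeant and can leave. TTX removes both movements, so I would measure their sum, and a group with modest Ca²⁺ current could appear to have none. K⁺ would be no better.

I need an impermeant cation, then. I will mix 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, reach pH 7.3 with HCl, and keep osmolality just under the bath's. I must check that no salt or titrant brings Cs⁺, K⁺ or Na⁺ into either solution.

Every group gets the same NMDG bath with 2 mM Ca²⁺. From −100 mV, I will test −90 through −25 mV at 5 mV intervals, subtract sweeps in at least 10 µM TTX, and compare curves in pA/pF.

This approach has only slim support, from mouse cells, so I will inspect each recording. Anything outward sends me back to dialysis and drift. Holding at −50 mV should erase my signal, while 100 µM Ni²⁺ and 1 µM verapamil should spare it.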